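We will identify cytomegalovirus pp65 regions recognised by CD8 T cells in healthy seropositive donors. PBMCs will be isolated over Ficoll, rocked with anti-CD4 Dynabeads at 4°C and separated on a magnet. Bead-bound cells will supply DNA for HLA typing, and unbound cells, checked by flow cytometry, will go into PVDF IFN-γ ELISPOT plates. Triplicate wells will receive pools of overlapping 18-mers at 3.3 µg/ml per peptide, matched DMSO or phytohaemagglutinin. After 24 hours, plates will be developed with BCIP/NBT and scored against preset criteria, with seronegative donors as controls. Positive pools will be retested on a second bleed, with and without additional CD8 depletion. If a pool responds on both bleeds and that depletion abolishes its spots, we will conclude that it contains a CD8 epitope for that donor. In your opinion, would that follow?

Following a memory CD8 T cell out of the blood, I see little that would distort its specificity. It passes through Ficoll, spends a short time in the cold and remains unbound while CD4 cells are removed. Once warmed, it has 24 hours to encounter peptide and secrete IFN-γ. That is ample for recall and too short to prime a naive response, and the membrane captures cytokine as it is released.

Will it still have something to present the peptide? Monocytes express some CD4, so the beads may remove a share of them, and 18-mers generally need trimming to fit class I molecules. However, the remaining cells all carry class I, and peptidases can generate shorter fragments during incubation. At roughly 1.5 micromolar per peptide, supply is reasonable. Inefficient presentation would mainly hide responses, whereas the proposed conclusion concerns only positive pools.

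I next ask who else might make the spots. Residual CD4 T cells could recognise these long peptides, but flow cytometry checks their removal, and their response should survive CD8 depletion. Some natural killer cells express CD8 and would be depleted too. Yet many lack it, so a reproducible, pool-specific response that disappears entirely fits them poorly, especially if DMSO wells and seronegative donors are quiet.

Could the additional depletion simply damage the culture or remove its presenting cells? Another brief, cold bead separation is gentle, and it leaves B cells and remaining monocytes behind. Phytohaemagglutinin responses may fall sharply because few T cells remain, so that alone would not indicate damage. Meanwhile, the second-bleed sample retaining its CD8 cells shows that the response was present that day.

I think the conclusion follows, and I would go ahead as planned. I am quite confident, with only a small risk that another cell type explains this pattern. The pool very probably contains at least one CD8 epitope for that donor, a claim that does not require knowing its minimal sequence or HLA restriction.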